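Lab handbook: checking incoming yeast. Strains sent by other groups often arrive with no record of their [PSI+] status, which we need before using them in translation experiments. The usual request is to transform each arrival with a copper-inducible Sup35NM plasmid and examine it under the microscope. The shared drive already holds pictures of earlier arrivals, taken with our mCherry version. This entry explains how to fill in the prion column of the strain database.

1. **Transform with Sup35NM-GFP, or Sup35NM-TagRFP-T if you need red.** This choice matters most. Known [PSI+] strains usually look diffuse with mCherry, probably because proteolysis depletes the fusion and frees glowing fragments that cannot enter aggregates. Mark old diffuse mCherry records "undetermined" and retest them, however bright the cells were.

2. **Give known [PSI+] and [psi-][pin-] strains the same plasmid.** They show what each answer looks like with that reporter.

3. **Induce everything together, for example with 50 µM copper sulfate.** Use the shortest time that gives clear foci in the positive, since prolonged expression can create aggregates. If the positive stays diffuse, enter no negatives.

4. **Compare the fraction of cells with foci against both controls.** Tally rings and rods apart, because they suggest fresh aggregation in [psi-][PIN+] cells.

5. **Confirm without the microscope.** Look for SDS-resistant Sup35 by semi-denaturing agarose electrophoresis. With a suitable nonsense marker, you can instead test for loss of suppression after three passages on 4 mM guanidine hydrochloride.

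6. **Check a doubtful reporter on a gel.** Break both controls with glass beads in non-denaturing buffer. Add SDS buffer at room temperature, as boiling destroys fluorescence. Run SDS-PAGE and scan for fluorescence, including the wells, where aggregates remain. Fainter wells and stronger fragment bands in the positive than you get with GFP point to cleavage.

7. **Accept neither activity nor a Western blot as validation.** The mCherry fusion can induce [PSI+] despite imaging it poorly. Blots cannot tell which fragments glow, and TagRFP-T works despite heavy degradation, apparently because its fragments are dark.

8. **Replace a failing tag.** Deleting PEP4 or PRB1, or adding MG132, does not bring foci back.

This advice covers overexpressed Sup35NM with C-terminal tags and two-residue linkers in yeast. The mechanism is unproven, and other mCherry fusions should be judged against their own positive controls.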